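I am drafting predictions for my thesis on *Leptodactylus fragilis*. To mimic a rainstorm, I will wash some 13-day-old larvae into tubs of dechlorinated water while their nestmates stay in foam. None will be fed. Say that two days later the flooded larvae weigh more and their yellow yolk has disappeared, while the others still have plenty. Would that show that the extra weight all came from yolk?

It would suggest faster yolk use, which probably contributes, but it would not account for all the weight. Look at what has replaced the yolk. Larvae moved at about this age have guts full of brown material, and signs of feces, after two days in water that looks clean. They probably swallow something, which may or may not help them grow. Absorbed water could also add weight.

Photograph the undersides of both groups when you flood them and at matched times over the next two days. Give yolk and other contents separate scores, so you can see whether the weight gap opens first. If brown material appears, smear gut contents from both groups and examine them under a compound microscope. Algae, fibers or grit found only in flooded larvae show ingestion, though not a growth benefit.

Flooding also changes foam-making effort, crowding and waste buildup, so attribute the gap to the whole change of conditions. If the guts hold unexplained material, write that flooded larvae were heavier, with yolk use and incidental feeding both possible contributors.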